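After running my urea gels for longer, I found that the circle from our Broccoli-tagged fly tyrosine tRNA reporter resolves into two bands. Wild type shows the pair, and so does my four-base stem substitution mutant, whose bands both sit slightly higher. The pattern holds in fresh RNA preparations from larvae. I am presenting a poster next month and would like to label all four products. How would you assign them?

Label them simply "upper" and "lower" for each construct, and make no mention of alternative splice sites yet. All four could share one junction. Circles with the same junction can run as a doublet, and a few substitutions can slow both bands. Folding that survives urea and differences in base modification are the leading candidates, though both remain unproven.

Excise each band, reverse transcribe the RNA, amplify with outward-facing primers, and sequence across the join. Assign a different cleavage site only where alignment to the precursor shows a different boundary.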